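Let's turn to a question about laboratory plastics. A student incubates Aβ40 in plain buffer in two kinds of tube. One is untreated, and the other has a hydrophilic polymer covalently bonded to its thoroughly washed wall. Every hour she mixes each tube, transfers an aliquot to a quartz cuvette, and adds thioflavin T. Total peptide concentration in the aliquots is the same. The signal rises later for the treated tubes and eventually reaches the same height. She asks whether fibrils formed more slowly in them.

They did, and she can use her curves to say how much more slowly. You may hesitate at the word polymer, because a dissolved polymer such as amphipol can leave a sample full of fibrils looking almost dark, possibly by covering the places where the dye binds. In that situation you would want micrographs before claiming inhibition.

But where is her polymer? It is bonded to the tube wall, and it stays there when she takes an aliquot. Both cuvettes contain just peptide, buffer and dye, so no polymer is present to cover the fibrils.

She should therefore carry on in the normal way. She subtracts the dye blank, scales each curve between its baseline and its plateau, and finds the time at which it passes halfway. She does this for replicate tubes and compares the average half-times, giving their spread. Then she reports that fibril formation was delayed in the treated tubes under her incubation conditions.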